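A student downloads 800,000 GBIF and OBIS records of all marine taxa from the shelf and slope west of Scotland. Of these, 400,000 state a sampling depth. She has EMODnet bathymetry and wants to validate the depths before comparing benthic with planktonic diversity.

**What might deleting records deeper than their pixel cost?** She could lose about 200,000, largely from the shelf, leaving survivors that are only about 5% benthic.

**What should she do instead?** She should exclude records deeper than 500 m positioned inside the 500 m contour, probably under 1%. She should then flag and withhold, without deleting, those exceeding pixel depth by more than their depth accuracy, and report both counts separately.

**Are those proportions dependable?** No, results vary among labs, so she should check a random sample first.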